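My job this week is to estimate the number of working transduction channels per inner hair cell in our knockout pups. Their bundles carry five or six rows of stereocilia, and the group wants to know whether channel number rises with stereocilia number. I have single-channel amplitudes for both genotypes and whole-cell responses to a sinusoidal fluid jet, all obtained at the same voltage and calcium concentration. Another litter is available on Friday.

Channel number is roughly the maximum current divided by the single-channel current, so everything rests on that maximum. With so many rows, I can't trust the existing values. A gentle jet probably leaves some rows understimulated, while a hard one can pull them apart and destroy transduction. Even a plateau could make me undercount knockout channels and wrongly conclude that the extra stereocilia add nothing.

On Friday I need to recruit more current at a safe amplitude. I'll program two identical bursts with a sustained step toward the tallest row between them. My provisional settings are five cycles at 50 Hz, a 100 ms step and several seconds between sweeps. Pilot cells will show what drive separates rows and whether the second burst works better just after the step or with the offset held. Both genotypes then get the same timing.

In each cell I'll watch the bundle and raise the sinusoid until the current levels off, staying below damaging drives. With that amplitude fixed, I'll add the step at about a quarter of the peak drive and increase it cautiously until the second response stops growing.

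I'll tabulate the mean peak-to-peak currents, I1 and I2, and compare R = I2/I1 between genotypes. A value above one suggests missed current, one with flat peaks supports saturation, and less than one suggests adaptation, rundown or damage.

I also need paired bursts without a step, confirmation that channels still close during any held offset, and a final small stimulus. Sweeps following row separation or lasting current loss get dropped.

Only then will I divide the largest reproducible current by the single-channel current, marking unsaturated cells as lower bounds. Evidence for this approach is thin, so I can't borrow a correction factor for the old files. A higher count also won't tell me which rows hold the channels or whether I reached them all.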